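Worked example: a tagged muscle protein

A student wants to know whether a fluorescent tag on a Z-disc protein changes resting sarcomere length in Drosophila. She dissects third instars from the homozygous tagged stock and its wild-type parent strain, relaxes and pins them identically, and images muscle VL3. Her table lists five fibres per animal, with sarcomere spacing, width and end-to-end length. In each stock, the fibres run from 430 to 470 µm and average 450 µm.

Average the five spacings for each larva, then compare the stocks with a two-sample t-test. Report the difference and its confidence interval, counting larvae as the replicates.

Such a comparison can mislead when one stock yields smaller animals. Sarcomeres lengthen with growth, even during the third instar, so small larvae can seem to have a muscle defect. The false difference is approximately the gap in mean fibre length multiplied by the slope of sarcomere length on fibre length. Where that gap exists, one compares a single identified muscle over a shared range of fibre lengths, such as 400–500 µm.

This student's fibres already have the same mean and the same narrow range. The gap is zero, so she should keep every fibre and make no size correction. Her wild-type control also lacks Tubby, a marker that shortens sarcomeres.

Any difference she finds can therefore be reported as a difference between the stocks. To claim that the tagged protein sets length directly, she would also need to assess crawling, because reduced contraction can lengthen sarcomeres.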